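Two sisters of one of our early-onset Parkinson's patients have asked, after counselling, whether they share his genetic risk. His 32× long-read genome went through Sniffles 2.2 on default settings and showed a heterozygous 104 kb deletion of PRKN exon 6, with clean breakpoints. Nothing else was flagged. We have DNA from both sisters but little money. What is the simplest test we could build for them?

Most people would begin with PCR across the known junction. That tracks one allele, and their brother may have two affected ones. Sniffles can get one deletion right while losing a larger one to its depth filter, so your assay might not distinguish a carrier sister from one with biallelic variants. His genotype is undetermined until you have done the following.

Bin his existing read depth across PRKN and several surrounding megabases, divide by the diploid baseline, and double it to obtain copy number. Look for additional stretches at one, three or four copies.

Then run Sniffles with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. These permissive settings have had little validation, so believe new calls only where depth and junction reads agree. A large gain may remain invisible to the caller even after realignment, so assess it by depth or optical mapping.

If another variant appears, phase it and test the sisters for both, using junction PCR or exon dosage as appropriate. If his other exons have normal dosage and relaxed and small-variant calls add nothing credible, build the single PCR.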